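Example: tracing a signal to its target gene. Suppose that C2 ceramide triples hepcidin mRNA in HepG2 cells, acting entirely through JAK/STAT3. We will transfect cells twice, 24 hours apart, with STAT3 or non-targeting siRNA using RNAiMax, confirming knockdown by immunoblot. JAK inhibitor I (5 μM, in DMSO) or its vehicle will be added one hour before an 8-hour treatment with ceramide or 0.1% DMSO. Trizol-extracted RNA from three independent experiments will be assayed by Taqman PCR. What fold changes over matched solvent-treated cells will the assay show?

Consider what a cell goes through. It takes up lipid–RNA complexes twice, a day apart, and may mount a mild stress response. With STAT3 siRNA, it loses the message within hours and the protein over the following day or two, so it should remain depleted throughout treatment. With non-targeting siRNA, it has the same handling but keeps its pathway. To mask the response, transfection would have to drive STAT3 close to saturation or leave the cell too sick to respond. Neither is likely with ordinary RNAiMax dosing, and a modest baseline shift cancels against equally transfected, solvent-treated cells.

In the inhibitor arm, the compound enters within minutes and has occupied the JAKs well before the hour is up. Existing phospho-STAT3 is dephosphorylated, and provided the inhibitor stays in the medium, ceramide arrives to find the route closed for all eight hours. The cell sees perhaps 0.2% DMSO in total, assuming a typical inhibitor stock. That is well below the percent-level exposure at which substantial effects would be expected, and its matched control sees the same amount. Trizol then stops transcription almost immediately, capturing the treated state.

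The blocked cell may also lose some basal hepcidin expression, since resting STAT3 activity can contribute to it. However, other inputs, notably BMP/SMAD signalling, should keep the message measurable, and the lower baseline applies to both ceramide and solvent wells.

Expect about threefold induction with non-targeting siRNA and with the inhibitor's vehicle, and about onefold, meaning no induction, with JAK inhibitor I. STAT3 siRNA should also bring the ratio close to one, with a small residual rise if the immunoblot shows incomplete depletion. Calculate each ratio against the solvent control with the same siRNA or pretreatment, so that reduced basal expression is not mistaken for suppression by ceramide.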